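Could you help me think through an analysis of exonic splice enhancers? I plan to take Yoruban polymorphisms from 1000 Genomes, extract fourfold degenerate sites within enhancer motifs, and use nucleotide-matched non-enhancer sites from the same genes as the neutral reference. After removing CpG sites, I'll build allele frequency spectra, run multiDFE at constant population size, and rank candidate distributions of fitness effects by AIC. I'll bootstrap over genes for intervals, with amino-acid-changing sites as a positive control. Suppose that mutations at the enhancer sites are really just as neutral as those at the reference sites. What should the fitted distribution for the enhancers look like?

I start with what multiDFE responds to: how many sites are polymorphic, and how their frequencies depart from its model's prediction. Purifying selection removes variants and pushes the survivors toward rarity. Population growth also produces an excess of rare variants, and Yoruban samples clearly have that excess even at neutral sites.

My first instinct is that the matched reference should cancel this, since both classes share a history. But the program doesn't simply subtract one spectrum from the other. The reference corrects the shape through fitted demographic parameters, and fixing population size removes those. It can still set the overall level of variation, but the expected neutral shape remains the equilibrium one. Selection is then the only way to explain the enhancers' surplus of rare alleles.

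Would that be large enough to matter? I think so. The skew is substantial, and with thousands of SNPs even a modest improvement in fit outweighs AIC's penalty for a few parameters. Equal SNP density in the two classes limits how much strong selection can be inferred, but leaves room for weak selection. Bootstrapping would reproduce the bias, and the amino-acid-changing control would look constrained either way.

I also wonder about mutation rate differences from sequence context. After nucleotide matching and CpG removal, these should be smaller, and they would mainly affect SNP density.

So although the true distribution sits entirely at zero, I expect the fit to show a spurious deleterious component, most likely weak selection with Ne·s very roughly of order one, and AIC to prefer it over neutrality. I would fit a population size change from the reference sites and check that it reproduces their spectrum. I would also run held-out, matched non-enhancer sites as mock enhancers through both versions. With adequate demography, neutral enhancers should fall almost entirely in the effectively neutral class and look like those mock sets.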